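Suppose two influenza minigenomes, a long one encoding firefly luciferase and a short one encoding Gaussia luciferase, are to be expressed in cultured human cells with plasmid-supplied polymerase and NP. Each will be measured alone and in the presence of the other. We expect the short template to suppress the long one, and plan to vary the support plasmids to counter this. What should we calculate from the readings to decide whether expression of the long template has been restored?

A hasty analysis would report any rise in the normalised ratio as restored expression, including a rise that accompanies less firefly. The way the ratio is built shows why.

Each condition yields four readings. Call the single-transfection signals Fs and Gs, and the co-transfection signals Fc and Gc. The normalised ratio is

R = (Fc/Gc) / (Fs/Gs) = (Fc/Fs) / (Gc/Gs).

Thus R compares the fraction of its own output that each reporter retains under competition. Multiplying both firefly readings by any common factor leaves R unchanged, so R cannot tell us how much firefly is made. Rearranging gives

Fc = R × Fs × (Gc/Gs).

It follows that Fc falls whenever the product of the last two terms shrinks by a larger factor than R grows. If R doubled while that product fell to a quarter, co-transfected firefly would halve.

Such a divergence occurs in HEK 293T cells with reporters carrying WSN NP untranslated regions. Increasing polymerase without NP moves R towards one and lowers raw expression, particularly firefly. Increasing both raises Fc and R together. For other cells or reporters, we should treat the divergence as possible and R alone as insufficient.

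The procedure must therefore vary polymerase and NP jointly and preserve the raw readings. In 96-well plates, start at 50 ng each of PB1, PB2, PA, NP and each reporter, and titrate the four support plasmids upwards in proportion. Equalise DNA with a filler such as pUC18. Obtain all four readings at every dose from quadruplicate wells at 24 hours.

Calculate R, then divide each of Fs, Gs, Fc and Gc by its baseline value. Count an increase in R as rescue only when Fc divided by baseline Fc exceeds one, and select the dose with the largest Fc.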